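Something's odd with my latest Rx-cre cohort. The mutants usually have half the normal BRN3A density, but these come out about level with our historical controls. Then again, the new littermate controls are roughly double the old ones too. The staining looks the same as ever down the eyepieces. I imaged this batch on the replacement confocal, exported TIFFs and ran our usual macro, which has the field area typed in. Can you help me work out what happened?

The field area typed into the macro is almost certainly wrong for the new confocal. Both genotypes have doubled and your mutants are still at half their littermates' density, so the phenotype looks intact. A field only 1.4 times wider holds twice as many cells, and dividing by the old area would give just what you see.

Open one old and one new raw file through Bio-Formats in Fiji and compare their dimensions in microns. Use the originals, because exported TIFFs can lose their calibration.

- If the new area is about double, recalculate the densities with it. You won't need to restain or reimage. If pixel size also changed, adjust any size filters set in pixels and rerun the counts.
- If the areas match, count a few fields by hand and overlay the macro's detections. Different resolution, bit depth or noise can make it split nuclei or count specks, so you may need to reset the threshold and minimum size.
- If those counts agree too, verify the scale with a stage micrometer, then check that age and sampling eccentricity match the earlier cohorts.

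Have the macro calculate area from each image's calibration from now on, and warn anyone else who has used it since the microscope was replaced.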